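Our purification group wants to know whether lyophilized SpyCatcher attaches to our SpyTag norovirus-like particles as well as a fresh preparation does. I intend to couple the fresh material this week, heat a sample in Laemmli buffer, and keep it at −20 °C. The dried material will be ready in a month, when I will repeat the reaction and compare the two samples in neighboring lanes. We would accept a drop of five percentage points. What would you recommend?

Give each reaction its own gel, loaded as soon as the sample leaves the heat block. Denatured mixtures of SpyCatcher and tagged norovirus-like particles show inflated coupling after prolonged storage. The basis is practical laboratory experience, without published measurements, and the size of the rise at −20 °C is unsettled. Your plan ages only the reference sample, so any rise would be blamed on lyophilization. Neighboring lanes cannot reveal the error, because the isopeptide bond produces the same shift whenever it forms.

Keep the concentrations, incubation time, loading and staining identical on both dates. Calculate efficiency within each lane as conjugate intensity divided by conjugate plus free tagged subunit intensity.

A month-old reference would be usable only if it matched its own freshly run aliquot, and if partners boiled individually, then combined and frozen for that month, showed no conjugate. That takes more work than the extra gel.

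Measure the fresh preparation this week and the dried one next month, each without delay, and accept lyophilization if the drop is five points or less.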